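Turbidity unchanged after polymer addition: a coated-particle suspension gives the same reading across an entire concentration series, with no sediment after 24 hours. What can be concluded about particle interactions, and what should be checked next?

You can conclude only that there is no detectable aggregation under these conditions. Most likely any attraction is too weak to overcome the coating's repulsion, but a flat reading doesn't show that interactions are absent or that the polymer doesn't adsorb.

Check these possibilities in order:

- The attraction may be too weak. For depletion, extend the series to and beyond the polymer's overlap concentration, try longer chains, and add 10 to 100 mM salt if the particles are charged, with a salt-only control. On PEG-grafted particles, short PEG (2 to 8 kDa) can need tens of times the mass concentration of 100 kDa PEG, possibly because small coils penetrate the coating. The onset depends on your particles, so with short PEG test up to about 150 mg/mL and look for sediment.
- The measurement may be missing clusters. Keep absorbance around 0.1 to 0.8, subtract polymer blanks and check that a twofold dilution of the particles halves it. Polymer also raises the refractive index, which can mask increased scattering.
- Aggregation may be slow. Dilute particles in viscous solution meet rarely, and small or nearly density-matched clusters barely settle in a day. Repeat with five to ten times more particles.
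- If the polymer adsorbs, you may have overshot the bridging window, so try doses 10 to 1,000 times lower.

The quickest discriminator is microscopy or DLS on the highest-polymer sample, a polymer-free control and a deliberately aggregated one. Avoid dilution, which breaks up depletion clusters, and correct DLS for viscosity. If only the positive control shows clusters, report the suspension as stable over that concentration range for 24 hours.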